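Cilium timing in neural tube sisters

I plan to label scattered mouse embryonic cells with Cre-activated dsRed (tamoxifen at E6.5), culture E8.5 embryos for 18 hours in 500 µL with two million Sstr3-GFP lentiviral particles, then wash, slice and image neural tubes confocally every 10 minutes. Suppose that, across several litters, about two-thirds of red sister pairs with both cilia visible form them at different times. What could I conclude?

What I am really comparing is the moment at which each sister's cilium becomes visible in green, so I need to ask what else could differ between the two cells.

My first thought is the marker. Overexpressed Sstr3 can alter ciliary length and membrane composition, and viral expression varies between cells. However, sisters divide the same mother's membrane and protein and usually share her integrated virus, so a general effect on assembly should largely cancel within a pair. Unequal brightness could make one cilium detectable a frame earlier, but to produce asynchrony in two-thirds of pairs it would have to be both common and substantial. Requiring two visible cilia also removes pairs in which one sister simply lacks the marker. I would check whether delays track brightness, but I doubt that this explains gaps of several frames.

I also wonder whether two red neighbours are truly sisters. Labelling at E6.5 allows several divisions before imaging, so neighbours could be cousins born at different times, an error that would not cancel. The movies resolve this, because I can follow each pair from its shared mitosis and use that as time zero.

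Finally, ten-minute sampling can put nearly simultaneous events in adjacent frames, or merge events a few minutes apart. That blurs the exact fraction if many delays are only one frame, but cannot create longer ones, so I would report the delays themselves.

I would conclude that sister cells in the cultured neural tube commonly form visible cilia asynchronously, in about two-thirds of the pairs where both cilia can be scored. That fits the idea that the daughter inheriting the older mother centriole ciliates first, although I would need a centriole-age marker to show it, and separate readouts to link timing to Sonic hedgehog response or cell fate.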